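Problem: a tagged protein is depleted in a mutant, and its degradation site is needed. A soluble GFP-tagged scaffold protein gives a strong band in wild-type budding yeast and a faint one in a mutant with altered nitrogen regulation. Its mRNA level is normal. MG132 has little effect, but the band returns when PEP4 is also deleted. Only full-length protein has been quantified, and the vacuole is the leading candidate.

Possible causes: The vacuole may digest the scaffold, or its activity may influence stability elsewhere. For example, losing Pep4 could shift amino acid pools and TORC1 signaling, preventing a phosphorylation that triggers destruction. This mechanism is untested, and how often rescue is indirect is unknown. Either cause could restore the whole band.

Procedure: Give priority to the first two steps, which test delivery.

1. Locate the restored protein. Stain wild-type, mutant, pep4Δ and double-mutant cells with CMAC, and record vacuolar and cytoplasmic fluorescence separately. A direct substrate should pile up in vacuoles that cannot digest it.

2. Seek traces of delivery while Pep4 is present. GFP persists after its partner is digested, so look for a glowing lumen and a band near 27 kDa. Compute free GFP / (free GFP + full-length fusion), which should increase in the mutant and decrease without Pep4. Use an endocytosed transporter such as Can1-GFP as a positive control.

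3. Run each extract with and without phosphatase treatment. If the rescued scaffold is less phosphorylated, suspect a change before the degradation step.

4. Plot single-cell intensities from several independent cultures. A blot can conceal rescue confined to some cells.

5. Show that MG132 stabilizes a known proteasome substrate under your conditions. Then perform a cycloheximide chase in the double mutant. If decay continues, test for another route by blocking both pathways. Compare untreated levels as well, because cycloheximide activates TORC1.

Resolution: Conclude that degradation is vacuolar when rescue is accompanied by vacuolar accumulation and Pep4-dependent release of GFP. If the scaffold reappears in the cytoplasm, state that its loss depends on vacuolar protease function, possibly indirectly, and that the site is unknown. Until you have more than abundance data, describe the result as compatible with either digestion in the vacuole or an indirect effect on stability.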